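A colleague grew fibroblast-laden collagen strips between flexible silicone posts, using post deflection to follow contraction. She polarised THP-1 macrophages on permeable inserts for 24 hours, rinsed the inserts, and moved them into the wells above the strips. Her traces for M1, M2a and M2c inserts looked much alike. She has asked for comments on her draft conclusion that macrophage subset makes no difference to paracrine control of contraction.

Assay the medium from the inserts' first 24 hours before concluding this. Transferring rinsed inserts leaves the early M1 cytokines behind, just as changing medium does, and can make the subsets look equivalent. Using that medium directly would carry over active polarising agents.

If the distinguishing cytokines fall after transfer, recreate each subset's early concentrations with recombinant proteins, omitting the agents. Confirm that this mixture, supplemented with agents aged for a day without cells, bends the posts about as much as the original early medium. Then compare the unsupplemented mixtures, limiting conclusions to their ingredients.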